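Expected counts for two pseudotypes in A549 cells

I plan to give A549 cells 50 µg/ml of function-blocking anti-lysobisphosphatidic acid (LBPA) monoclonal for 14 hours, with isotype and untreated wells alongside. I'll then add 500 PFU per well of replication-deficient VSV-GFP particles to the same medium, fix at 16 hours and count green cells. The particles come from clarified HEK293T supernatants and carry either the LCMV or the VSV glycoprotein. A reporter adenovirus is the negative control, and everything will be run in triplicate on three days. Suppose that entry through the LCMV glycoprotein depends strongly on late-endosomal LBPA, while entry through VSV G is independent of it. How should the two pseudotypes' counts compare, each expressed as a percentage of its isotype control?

The LCMV pseudotype should fall well below its isotype control, while the VSV G pseudotype should stay near 100%. The exact LCMV percentage depends on how completely the antibody blocks LBPA.

During the 14-hour incubation, cells take up the antibody by fluid-phase endocytosis, and it accumulates on LBPA in late endosomes. Particles that depend on this lipid will then often fail to deliver their genomes, whereas VSV G can still mediate fusion, largely from earlier endosomes. Because the particles cannot spread, green cells at 16 hours reflect successful single-round infections.

The antibody is still in the medium when the particles arrive, so could it neutralise them directly? That would require appreciable LBPA in their envelopes, but VSV buds from the plasma membrane, which contains very little. Both pseudotypes also get their lipids from the same producer cell type, so neutralisation through lipid binding should affect both. A selective fall in LCMV counts can therefore be read as LBPA-dependent entry, with adenovirus and untreated wells expected to remain near their isotype values.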